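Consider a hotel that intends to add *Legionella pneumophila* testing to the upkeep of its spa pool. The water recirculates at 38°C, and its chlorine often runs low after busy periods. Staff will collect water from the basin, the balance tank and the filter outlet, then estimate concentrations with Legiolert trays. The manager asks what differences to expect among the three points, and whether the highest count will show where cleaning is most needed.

Counts may differ widely, but the highest need not mark the most *L. pneumophila*. False positives can fill tray after tray at one point while another point in the same system reads truly. This pattern is known from a single port on a copper- and silver-treated PVC loop. For a spa it is a risk to check, and well color cannot settle it.

Begin by confirming each of the three points separately. Before disposal, sample five to ten randomly selected positive wells per tray for *L. pneumophila* qPCR. Include an aliquot spiked with the organism, and dilute or purify and retest if that control fails. Repeat the exercise whenever a tray is saturated, unexpected or about to decide an action.

Negative wells with a working spike make that point's count unreliable. They neither yield a corrected concentration nor show that the water is free of the pathogen. Urgent protection of vulnerable bathers should go ahead regardless.

Rank only those points whose wells consistently confirm. Assess any others by plate culture, and continue testing their wells.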